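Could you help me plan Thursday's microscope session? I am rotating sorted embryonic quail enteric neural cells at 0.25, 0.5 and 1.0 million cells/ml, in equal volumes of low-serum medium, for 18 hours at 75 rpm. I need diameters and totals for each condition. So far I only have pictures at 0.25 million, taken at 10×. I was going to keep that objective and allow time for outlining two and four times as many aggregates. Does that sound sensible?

Doubling is reasonable for the middle condition, but at 1.0 million expect smaller aggregates and well over four times as many. Size tends to stay level to about 0.5 million and then drop. That pattern rests on limited evidence, so run your two extremes before Thursday, counting cells after they recover from the sort.

Pick the objective using the densest tube, trying 20× phase contrast first, and keep it throughout.

These cells hardly divide, so budget for a count ratio of 4 × mean(d³ at 0.25)/mean(d³ at 1.0), where d is diameter, assuming similar packing and incorporation. If diameters were a fifth smaller, you would be outlining about eight times as many.

For sizing, allow five minutes of settling, then swirl the bottom 20 µl in a non-adhesive dish. Divide 50 by the sparsest sample's count per field to get your minimum number of fields. For totals, tile whole samples.

Decide now what qualifies as an aggregate, and log tiny or loose clusters separately, or you could discard the very change you need to see. Then repeat with fresh preparations.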